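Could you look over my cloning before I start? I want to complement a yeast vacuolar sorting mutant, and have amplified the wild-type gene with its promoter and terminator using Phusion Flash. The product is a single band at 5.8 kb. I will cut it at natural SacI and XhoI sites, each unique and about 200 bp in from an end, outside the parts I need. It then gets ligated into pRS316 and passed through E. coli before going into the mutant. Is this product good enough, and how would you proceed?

Your product is suitable, and I would stay with your polymerase. Amplicons of this length can cause trouble when yeast has to recombine them through short overlaps at their very tips, because a few dozen missing bases are invisible on a gel yet can prevent joining. Your cloning sites lie about 200 bp inside the product. The digest discards the original tips and creates new ends, so their condition has no bearing on the ligation.

1. Clean up the PCR on a column, so that leftover polymerase cannot alter the overhangs after cutting.
2. Digest about 1 µg each of product and vector with SacI and XhoI, following the supplier's conditions. Dephosphorylate the vector to reduce reclosure of singly cut molecules.
3. Gel-purify both large fragments. Use blue light if you can, since ultraviolet exposure damages DNA and lowers cloning efficiency.
4. Ligate about 50 ng of vector with a two- to threefold molar excess of insert. The insert mass equals the vector mass multiplied by the molar ratio and by insert length divided by vector length. Set up a ligation without insert as well.
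5. Transform E. coli and select on ampicillin. The plate without insert will indicate your background.
6. Miniprep about six colonies and identify the right ones by digestion. Choose enzymes that give clearly different band sizes, because your insert and vector are similar in length.
7. Sequence a whole candidate plasmid. A PCR point mutation could spoil complementation, which is why an accurate enzyme is the right choice for this job.
8. Introduce the verified plasmid and the empty vector separately into the mutant, which must be ura3, and select on medium lacking uracil.
9. Assay sorting in several independent transformants of each, alongside wild type carrying empty vector. Restoration by your construct, with none by the vector alone, demonstrates complementation.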